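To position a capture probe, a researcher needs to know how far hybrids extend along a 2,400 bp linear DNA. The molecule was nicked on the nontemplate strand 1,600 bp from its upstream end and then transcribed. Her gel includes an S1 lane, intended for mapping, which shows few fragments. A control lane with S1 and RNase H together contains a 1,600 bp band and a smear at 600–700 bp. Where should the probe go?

The position follows from how the fragments arise. Let L be the DNA length, n the nick position and h the hybrid's extent beyond it.

RNA covers the template from n to n + h. The displaced strand, free at one end, often folds on itself. S1 alone may trim this flap, but the hybrid holds the two arms together, so that lane maps little.

RNase H removes the cover. If the folded flap does not reanneal, S1 digests the exposed template and releases fragments of length n and d = L − n − h. Since n is fixed and h varies, these form a band and a smear. Subtracting this lane as background would therefore discard the measurement.

Rearranging gives h = L − n − d = 800 − d, or about 100–200 nucleotides. Target positions 1,600–1,700, which most detected hybrids share.

First confirm that strong cleavage requires nicking and transcription, with S1 barely cutting the bare nick. Treat the boundaries as approximate, since the assay has only qualitative support and misses molecules that reanneal quickly.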